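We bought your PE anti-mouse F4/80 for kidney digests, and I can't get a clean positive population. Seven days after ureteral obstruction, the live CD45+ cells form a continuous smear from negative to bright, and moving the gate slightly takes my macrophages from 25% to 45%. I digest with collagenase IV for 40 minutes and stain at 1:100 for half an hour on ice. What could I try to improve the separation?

I'd add CD11b, Ly6C and CD64 first, because much of that smear is probably real. By day seven, obstructed kidneys contain monocytes maturing into macrophages, with every intermediate level of F4/80. Exclude Ly6G+ and Siglec-F+ cells, then plot F4/80 against CD11b to distinguish F4/80-high, CD11b-intermediate resident-type macrophages from F4/80-low, CD11b-high recruited cells.

Three technical problems could be adding to it:

- Background is high in injured kidney. Block with anti-CD16/32 for ten minutes, gate singlets tightly, and plot PE against an empty channel, where autofluorescent cells fall on a diagonal.
- The dilution may not suit your digest. Titrate from 1:50 to 1:800 with about a million cells in 100 µL, choosing the best stain index. Thirty minutes on ice is fine.
- Digestion may be reducing the signal, although this is less likely. Compare 25 and 40 minutes with DNase I included, checking yield too.

The quickest test is to run the contralateral kidney alongside, with a PE fluorescence-minus-one control for each. A distinct bright population in the contralateral kidney points to biology, while a broad control signal indicates autofluorescence or spillover. If both kidneys stain poorly, try undigested peritoneal cells, and contact us with the lot number if those are dim too.

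If the continuum persists, define macrophages as CD64+ MerTK+ and report F4/80 median intensity within that gate.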